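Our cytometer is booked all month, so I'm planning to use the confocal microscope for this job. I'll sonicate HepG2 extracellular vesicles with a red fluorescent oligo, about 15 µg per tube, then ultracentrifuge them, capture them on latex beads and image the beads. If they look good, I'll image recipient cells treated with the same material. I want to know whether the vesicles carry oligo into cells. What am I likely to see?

The main thing is to take the ultracentrifugation out from between loading and measuring. With this much HepG2 material, that one spin removes nearly all the oligo signal on capture beads, and changing to a microscope won't restore it. As planned, I'd see nearly blank beads and might wrongly decide that the oligo had never associated. It could be poor vesicle recovery, or it could be weakly bound oligo coming away.

For the cell question, I need to do this:

1. I'll load the vesicles and add the complete mixture to the cells.
2. I'll work out the final oligo concentration from the total amount added and the well volume, and give that concentration of free oligo to control wells.
3. After 4 or 8 hours, I'll wash and fix both groups together.
4. I'll image them at identical settings and compare fluorescence per cell. Only the excess over free oligo counts in the vesicles' favour, and it may be small.

If I later want a cleaned prep, it has to pass a check first. I'll split a loaded batch into two 15 µg portions and spin just one. Each goes onto 4 µL of 4 µm aldehyde/sulfate latex beads, with oligo alone on a third lot. I'll measure the intensities of oligo and CD63 staining. That much material can saturate the beads, so I'll dilute both portions equally until CD63 intensity follows vesicle amount.

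If both channels dim, I'm losing vesicles or capturing them badly, and I'll try a bigger prep and repeat the check. If only the oligo dims, it is leaking or loosely bound, and more material may not help. If neither dims, I can move on to testing that prep on cells.

For this month, I'm booking the microscope for whole mixtures and matched free-oligo wells.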